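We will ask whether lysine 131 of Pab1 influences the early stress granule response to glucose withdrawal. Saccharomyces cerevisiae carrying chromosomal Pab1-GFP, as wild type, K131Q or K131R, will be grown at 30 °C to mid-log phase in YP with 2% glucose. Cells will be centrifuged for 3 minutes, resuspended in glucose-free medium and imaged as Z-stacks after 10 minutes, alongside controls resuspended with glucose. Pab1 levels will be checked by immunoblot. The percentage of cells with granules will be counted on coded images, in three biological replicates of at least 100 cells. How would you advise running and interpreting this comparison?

Let's put the clocks side by side. Glucose withdrawal shuts down translation within a few minutes, and Pab1 granules build over roughly ten to thirty, so we are sampling the rise. A mutant delayed by five minutes could score low and later catch up. That would undermine a claim of lasting failure, but we are asking about the early response, where a delay is a real effect. Saturation is also unlikely this early.

Now let's follow the glucose. We start near 110 mM, so leaving 10 µl in a 1 ml resuspension gives about 1 mM, which dilute cells would take roughly tens of minutes to consume. That is a hundredfold drop, but a wetter pellet could soften the response, so we aspirate thoroughly and give every tube the same quick glucose-free rinse. The controls with glucose reveal any granules caused by spinning.

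We can run the comparison as planned, timing from first contact with glucose-free medium and staggering strains so that each is imaged at ten minutes. With comparable Pab1 levels and quiet controls, a shift in K131Q while K131R resembles wild type suggests that charge matters, consistent with acetylation without proving it. A shift in both points to the lysine itself. We report either as altered early granule formation.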